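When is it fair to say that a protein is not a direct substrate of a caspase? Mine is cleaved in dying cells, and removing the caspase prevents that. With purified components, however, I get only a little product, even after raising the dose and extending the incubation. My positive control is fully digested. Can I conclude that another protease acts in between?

A cleavage rate belongs to an enzyme, a substrate and a set of conditions together. Dying cells can acidify, while most caspase buffers sit near pH 7.4, and a control substrate need not respond to that difference as yours does.

For instance, caspase-8 looks poor on gasdermin E in conventional buffer yet cuts markedly better at pH 6.5. It uses Asp270, just as caspase-3 does, and seemingly makes caspase-3 dispensable in acidified cells. The support is narrow, and other pairs may behave differently, so test yours.

Adjust a caspase buffer containing 25 mM each of MES and HEPES to pH 7.4, 7.0 and 6.5 at 37 °C. In each, incubate 2 µM substrate alone and with 100 nM caspase. Compare the fractions cleaved after 0, 30 and 120 minutes on the same gel. At 6.5, confirm that an inhibitor and a cleavage-site mutation each eliminate the product.

Finally, find out what pH your stimulated cells reach and deplete candidate proteases individually. An indirect route becomes persuasive if cutting stays weak at that pH and removing an intermediate protease prevents it in cells.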